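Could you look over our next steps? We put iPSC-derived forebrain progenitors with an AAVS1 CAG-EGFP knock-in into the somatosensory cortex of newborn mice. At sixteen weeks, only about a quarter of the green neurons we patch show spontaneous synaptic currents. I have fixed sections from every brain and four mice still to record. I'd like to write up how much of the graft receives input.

Your recordings come from neurons that kept expressing EGFP. Others may have switched it off while differentiating, which AAVS1 does not always prevent. If those are the more mature ones, a quarter is an underestimate. There is little direct evidence on how they behave, so use your remaining mice to find out.

Start with the sections. Choose cells positive for human nuclear antigen and NeuN before looking at green. Then determine, brain by brain, the fraction f whose unstained EGFP would have been obvious on your rig.

Your overall proportion lies between 0.25 × f and 0.25 × f + 1 − f, ignoring sampling error. Were f 0.6, that would span 15% to 55%. If f is close to one, your estimate largely stands.

Next, patch nongreen cells alongside green ones, noting whether each sits in the core or among host cells. Put a red dye in the pipette and confirm human neuronal identity afterward. Weight the green and nongreen proportions by f and 1 − f, then add them.

Until then, write "a quarter of EGFP-positive neurons" and mention possible silencing. These currents could originate from either host or graft.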